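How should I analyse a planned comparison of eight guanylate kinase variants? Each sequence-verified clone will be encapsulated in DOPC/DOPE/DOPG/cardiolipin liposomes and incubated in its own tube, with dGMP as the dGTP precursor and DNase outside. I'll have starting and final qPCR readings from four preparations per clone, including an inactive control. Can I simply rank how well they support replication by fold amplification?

Whenever output is attributed to the place where it is detected, ask whether it could have been imported, since imports inflate apparent local production. Newly tagged protein in an axon, for instance, may have come from the cell body.

With your lipids, inactive templates amplify when incubated among producers, probably because nucleotides pass between liposomes. That is why pooled selections should start with about 30 mol% cholesterol and a test mixing active and inactive populations.

But one variant can feed another only through shared liquid, and yours never share any. Whatever leaves a liposome can reach only copies of the same clone. Keep your lipids and rank as planned. Calculate amplification as E^(Ct_start − Ct_end), where E is the amplification factor per cycle, and compare the log values across your four preparations, with the inactive control as baseline.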